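Many processes have an optimum beyond which extra effort reduces the return. Water-attracting chains grown on hydrogel implants can prevent scarring when kept short. Grown thick, they wet beautifully but can cause more scarring than no coating, probably through roughness.

Similarly, an hour in hot guanidine releases scarce malaria parasite DNA from dried blood. Overnight treatment can make it undetectable, for reasons unknown, even as human DNA recovery improves. Each time, a convenient indicator conceals the overshoot.

Exercise

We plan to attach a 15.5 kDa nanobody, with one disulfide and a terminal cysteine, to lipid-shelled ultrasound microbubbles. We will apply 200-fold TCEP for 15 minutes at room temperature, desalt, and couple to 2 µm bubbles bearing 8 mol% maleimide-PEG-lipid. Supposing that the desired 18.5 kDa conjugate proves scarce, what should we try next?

Solution

The conditions are already vigorous, so a poor yield may lie beyond the peak, where pushing worsens it. Reduction corresponds to chain growth or lysis, and total coupling is the reassuring indicator. With liposomes, this recipe can give a roughly 25 kDa product suggesting three anchors, probably because the buried disulfide opens. Microbubbles may do likewise, in which case more TCEP would waste more protein.

Examine an unwashed sample by SDS-PAGE. Abundant free nanobody suggests too little reduction or maleimide. If the 25 kDa band is prominent instead, shorten reduction to 5 minutes, or use 15 on ice, and desalt straight away. Lower maleimide-lipid to 4 mol%, making up the difference with methoxy-PEG-lipid. The product should shift towards 18.5 kDa.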